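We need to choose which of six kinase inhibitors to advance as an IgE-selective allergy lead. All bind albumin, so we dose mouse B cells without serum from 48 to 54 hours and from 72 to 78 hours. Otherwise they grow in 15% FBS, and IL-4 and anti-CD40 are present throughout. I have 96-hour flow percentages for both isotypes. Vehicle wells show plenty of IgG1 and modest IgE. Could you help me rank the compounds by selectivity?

Repair the vehicle baseline before ranking anything. FBS provides glucocorticoids that act on B cells to favor IgE switching, apparently by strengthening CD40 signaling through NF-κB. Your dosing windows remove that input, lowering IgE while IgG1 looks healthy. Normalizing to vehicle cannot fix this, because a compound that blocks the steroid's contribution may look weak when that contribution is already reduced.

1. Divide each mouse's cells among constant serum, your current windows, and windows containing corticosterone. Begin at 100 ng/mL and include lower and higher doses, since that value is not optimized. Equalize washes and solvent, retain the stimuli, and wash back into serum after each window.

2. Use the pure steroid. B-27 also restores IgE, but brings albumin that could bind your compounds. Dexamethasone works, though it can nudge IgG1 upward and complicate selectivity estimates.

3. At 96 hours, treat with 0.1% trypsin for one minute to remove receptor-bound IgE. Stop with cold serum, fix, and stain intracellularly for IgE and IgG1.

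4. Compute (supplemented − unsupplemented) / (constant serum − unsupplemented) from the IgE percentages. Take the dose nearest one, because the dose giving the most IgE may overshoot.

5. Confirm the cause with nontoxic mifepristone pulses in complete medium. Blocking the glucocorticoid receptor should reduce IgE and spare IgG1. Dexamethasone should also selectively increase epsilon germline transcripts.

6. Rerun all six inhibitors and vehicle at the chosen steroid dose. Express each isotype relative to the same mouse's vehicle, and rank by IgE suppression at concentrations that preserve IgG1 and viability.

7. Include a steroid-free set. Inhibition that shrinks there suggests interference with the steroid's contribution, which IκB kinase inhibition can cause.

Treat the winner as a lead in mouse culture. The ranking may not carry over to human cells, and baseline IgE in mice persists without the glucocorticoid receptor in B cells.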